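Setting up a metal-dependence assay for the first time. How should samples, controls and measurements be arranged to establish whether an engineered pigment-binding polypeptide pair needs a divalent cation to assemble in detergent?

Compare metal-depleted samples with metal added back, all from one master mix. Start with 2 to 5 µM of each polypeptide and stoichiometric pigment in Chelex-treated 20 mM HEPES, pH 7.5 (phosphate precipitates many cations). Keep background ionic strength near 0.02 M or below, counting EDTA, since salt may suppress weak assembly and make a helpful metal look essential, even when wild type assembles normally. Hold detergent and temperature constant, since both shift assembly.

Prepare these in triplicate:

- Use no addition and 1 mM EDTA as baselines.
- Titrate CaCl₂ and MgCl₂ separately from 1 µM to 10 mM.
- Match the highest ionic strength with 30 mM NaCl.
- Test pigment alone and with each polypeptide, with and without metal.

Incubate in darkness, recording full spectra until the ratio of assembled to free pigment stabilizes. Then add a slight excess of pH-adjusted EDTA, followed by excess metal, matching the added ionic strength in controls. Loss and recovery of assembly, with no rescue by NaCl, establishes dependence under those conditions. Any metal-free assembly means the metal only enhances it.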